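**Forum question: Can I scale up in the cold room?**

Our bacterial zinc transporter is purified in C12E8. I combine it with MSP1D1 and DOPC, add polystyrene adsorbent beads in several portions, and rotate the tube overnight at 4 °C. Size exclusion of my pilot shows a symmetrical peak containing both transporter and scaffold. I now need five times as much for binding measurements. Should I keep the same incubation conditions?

**Best answer**

Keep your overnight incubation at 4 °C, and scale the beads and other components in proportion. Cold assembly becomes a concern when methyl-β-cyclodextrin removes the detergent. That reagent probably captures detergent faster than chilled lipids can rearrange, so even fluid DOPC needs about 10–15 minutes at 30 °C to form discs well. Your beads withdraw detergent gradually over hours, so that concern gives you no reason to warm the transporter. Run the larger batch over the column as usual and pool the fractions containing both proteins.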